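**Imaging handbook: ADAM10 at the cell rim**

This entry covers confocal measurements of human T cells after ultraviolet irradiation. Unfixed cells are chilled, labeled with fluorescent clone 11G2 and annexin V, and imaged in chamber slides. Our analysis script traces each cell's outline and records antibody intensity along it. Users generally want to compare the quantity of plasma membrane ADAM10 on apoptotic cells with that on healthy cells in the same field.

Annexin-bright rims carry exposed phosphatidylserine, which probably shelters the 11G2 epitope against the membrane. Changing from cytometer to microscope does not uncover it.

1. Record rim intensity as epitope accessibility, because nearly dark cells can still have active ADAM10.
2. Image another extracellular epitope or tag in parallel, because quantity needs an independent probe.
3. Verify that probe with knockout cells and surface biotinylation, because it might also be hidden.
4. Compare background-corrected apoptotic-to-healthy ratios, because a far steeper fall with 11G2 indicates masking, while equal falls suggest surface depletion.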